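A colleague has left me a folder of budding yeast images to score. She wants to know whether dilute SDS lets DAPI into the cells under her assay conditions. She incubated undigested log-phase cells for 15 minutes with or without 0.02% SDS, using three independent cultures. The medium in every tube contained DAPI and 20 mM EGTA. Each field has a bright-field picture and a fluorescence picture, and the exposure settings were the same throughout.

A cell turns bright in this assay when its membrane stays open long enough for DAPI to get in. In ordinary medium, calcium-dependent repair appears to shut most small wounds before that happens, and I would worry about a serious undercount. Her tubes all contained 20 mM EGTA, though, so the calcium was already chelated. I can score these images as they are.

I'll hide the sample names, set one brightness threshold, and use bright field to find every cell. For each tube I'll calculate 100 × (DAPI-positive cells) / (all cells scored). Then I'll take the difference between the SDS tube and its partner for each culture, and report all three differences with their mean. The partner tube already shows what EGTA does alone.

A consistent rise means that SDS makes the cells permeable in this medium, which is what she asked. I'll put the medium's composition in the legend, since the percentage belongs to those conditions.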